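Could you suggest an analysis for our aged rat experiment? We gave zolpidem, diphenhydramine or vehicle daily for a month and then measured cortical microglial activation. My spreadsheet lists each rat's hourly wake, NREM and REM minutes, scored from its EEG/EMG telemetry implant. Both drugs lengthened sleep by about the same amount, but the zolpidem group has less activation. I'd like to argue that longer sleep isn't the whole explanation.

Go ahead and compare the groups using the minutes you already have. An antihistamine arm would worry me if sleep had been inferred from piezo sensors, which can mistake drowsy immobility for sleep and create a false match between drugs. Your scores come from brain and muscle signals, so there is no such bias to correct and no validation cohort to add.

First, calculate mean daily total and NREM sleep for each rat, along with light-phase and dark-phase values. Estimate each drug's gain over vehicle.

Next, estimate zolpidem minus diphenhydramine directly, with confidence intervals. Give this the most attention, because your argument requires those intervals to exclude any sizeable share of the gain. Showing that both drugs beat vehicle is not enough.

Finally, compare microglial activation between the drugs, again treating the rat as the experimental unit. If activation differs and the sleep match is tight, write that duration alone does not account for it. Leave open whether sleep depth or a direct drug action does.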